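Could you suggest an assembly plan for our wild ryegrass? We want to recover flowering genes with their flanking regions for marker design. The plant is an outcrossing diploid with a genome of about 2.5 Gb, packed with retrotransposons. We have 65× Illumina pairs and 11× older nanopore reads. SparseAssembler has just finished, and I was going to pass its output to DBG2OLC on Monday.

Screen that output before Monday. DBG2OLC recognises overlapping reads by their shared contigs, so a collapsed retrotransposon can connect unrelated loci. Tiny or erroneous contigs add little besides noise.

1. Graph each contig's depth against its length, and find the single-copy band among the long contigs.

2. Retain those above 300 bp and within roughly half to 1.5 times the band's centre. Because ryegrass outcrosses, half-depth contigs may be real alleles, so test a lower floor too. Most contigs may go, but their sequence can return through the nanopore reads, and both assembly size and contiguity can rise.

3. Assemble with reads of at least 1 kb, starting from `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`.

4. Repeat with every contig, and compare N50 alongside total length. Support for screening comes from one inbred species, so your gain is uncertain.

5. Build the consensus with the chosen run's contigs, then polish with Illumina reads.

Before designing markers, inspect BUSCO recovery, read pairing and depth. Expect many repeats to remain missing.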